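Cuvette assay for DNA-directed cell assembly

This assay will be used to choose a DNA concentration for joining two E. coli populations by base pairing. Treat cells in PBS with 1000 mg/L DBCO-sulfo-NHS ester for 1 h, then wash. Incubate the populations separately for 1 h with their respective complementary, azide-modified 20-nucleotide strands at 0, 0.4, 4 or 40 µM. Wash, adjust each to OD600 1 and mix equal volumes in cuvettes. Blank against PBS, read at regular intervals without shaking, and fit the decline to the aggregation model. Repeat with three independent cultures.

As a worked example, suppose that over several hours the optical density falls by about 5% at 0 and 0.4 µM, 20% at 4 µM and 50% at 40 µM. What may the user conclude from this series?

Imagine that we choose 40 µM and later find that the cells were never joined by base pairing. Our zero-DNA cuvette would have looked fine, because it cannot reveal anything caused by the DNA coating itself.

So could that coating make cells sticky regardless of sequence? It would have to turn a 5% decline into a 50% decline. We are adding short, hydrophilic, negatively charged strands to cells that are already negative, and PBS has no multivalent cations to bridge them. That should maintain or increase repulsion. The hydrophobic DBCO groups are a more plausible source of stickiness, but they are present in every sample, including the stable zero-DNA one. Unless the sequences are self-complementary or strongly G-rich, nonspecific clumping is an unlikely explanation.

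Could the optical density fall without aggregation? We would need extensive lysis or much faster settling of single cells. All samples had the same ester treatment, and washed-on oligonucleotides should neither lyse cells nor add appreciable mass. Single E. coli settle only around a millimetre or less over a few hours, which fits the small baseline decline. Clusters scatter less light per cell and settle faster, which fits the larger ones. Because both effects contribute, we should not read a 50% fall as 50% of cells joined.

We can conclude that aggregation increases with the DNA concentration used for coating, most plausibly through hybridization. It is undetectable at 0.4 µM, clear at 4 µM and strongest at 40 µM. We would choose 40 µM for the most assembly among the concentrations tested, without claiming that it saturates the surface, and 4 µM if we wanted slower assembly. A noncomplementary pair at 40 µM would formally establish sequence specificity, and we would expect it to stay near baseline.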